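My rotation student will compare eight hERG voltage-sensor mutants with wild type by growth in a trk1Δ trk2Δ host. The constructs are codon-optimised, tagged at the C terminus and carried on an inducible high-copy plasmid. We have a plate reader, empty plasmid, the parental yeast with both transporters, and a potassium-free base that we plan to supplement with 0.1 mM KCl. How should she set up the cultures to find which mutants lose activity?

Have her choose the potassium level first. At 0.1 mM, wild-type hERG will look inactive: it supports growth at 5 and 10 mM, but not below 2 mM. Support for this is limited to one strain and laboratories disagree, so she should check it in your host and medium.

1. Grow wild-type hERG and empty-plasmid cultures with 100 mM KCl, then wash well in pure water.
2. Start replicates at OD450 0.05 in inducing medium, pH 6.0, with 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM KCl.
3. Read them for four to five days at room temperature. Rates should roughly match at 100 mM, which checks health only.
4. Take the biggest reproducible rate difference with the empty plasmid flat. Go higher if neither grows, and lower if both do.
5. Confirm there that a nonconducting mutant, expressed and delivered to the surface like wild type, gives no rescue.

The parental yeast cannot validate the choice, since it grows on trace potassium. If wild type separates reliably from both negatives, score the eight against all three. Otherwise, check expression and use another functional assay.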